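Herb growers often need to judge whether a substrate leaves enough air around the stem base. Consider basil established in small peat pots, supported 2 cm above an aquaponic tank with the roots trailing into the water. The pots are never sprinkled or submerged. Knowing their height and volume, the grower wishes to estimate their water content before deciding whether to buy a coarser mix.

An air gap does not ensure airy peat. Wet roots hanging side by side cling together, and the narrow spaces between as few as three can draw water up to the pot. Peat that dried below 30% water by volume before the roots crossed may then exceed 70%, leaving little air. Because only some plants may form bundles, an overall mean can conceal both conditions.

Begin by viewing the roots undisturbed, as lifting them can create bundles. Tally pots with no roots in the water, with separate roots and with a continuous wet bundle. Weigh samples from each category, oven dry them and reweigh. Grams lost, divided by pot volume in cubic centimetres and multiplied by 100, gives percent water. Report each category's share and moisture, and do the same for new transplants.

The percentages above are tentative and may differ in basil. To confirm the cause, part several bundles and watch whether those pots become drier than the rest. Expect less wicking with wider gaps, water-repellent peat or tap-rooted crops such as lettuce.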